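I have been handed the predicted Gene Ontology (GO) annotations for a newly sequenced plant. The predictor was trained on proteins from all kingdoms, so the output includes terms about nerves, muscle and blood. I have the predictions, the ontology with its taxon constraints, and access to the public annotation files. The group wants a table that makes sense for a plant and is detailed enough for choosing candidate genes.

My first thought is to cut every forbidden term and everything below it. But some broad terms were defined around animals while their descendants were used for plants. Cutting epidermis development would take out epidermal cell fate specification, which is curated for root genes.

So I should work upward from evidence. I'll collect experimentally supported terms from all green plants, add the terms restricted to plants, and add every ancestor, noting what brought it in. The constraints will only flag conflicts. For each conflict I'll read the annotations, keep real plant processes, and reject apparent computational predictions carrying manual evidence codes. Then I'll recompute the ancestors.

A prediction outside this set may still say something useful. I'll replace it with the most specific allowed ancestor on every upward path, save the original, and treat the replacements as hypotheses.

Finally, I need to justify each experimental annotation lost, trace surviving animal terms, and search the exclusions for valid but unannotated functions. Better accuracy is unproven, so I'll test that on held-out experimental annotations.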